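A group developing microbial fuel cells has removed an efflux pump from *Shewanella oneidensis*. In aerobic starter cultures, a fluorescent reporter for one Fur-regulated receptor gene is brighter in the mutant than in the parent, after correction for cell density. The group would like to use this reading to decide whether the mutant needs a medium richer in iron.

Fluorescence accumulates from every input to a promoter, so roughly, log(mutant/parent) = shared Fur effect + promoter-specific effect. Isolating the shared term requires several Fur targets from different operons.

In efflux-deficient *Vibrio cholerae* in LB, the specific term dominates: CpxR, an envelope stress regulator, elevates *hutA* while fellow Fur targets hold steady. Iron supplementation, like blocking siderophore production, removes that term too, so rescue settles nothing.

*Shewanella* may be wired differently. Identify your reporters' other regulators, then compare the panel with and without *cpxR*. Infer shortage only from a coordinated, persistent increase.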